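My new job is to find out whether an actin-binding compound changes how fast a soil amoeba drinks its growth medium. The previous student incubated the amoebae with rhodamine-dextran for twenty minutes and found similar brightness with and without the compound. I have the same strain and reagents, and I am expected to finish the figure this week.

Equal brightness could hide slower drinking if the compound also slows expulsion. Some cells lose over a third of ingested fluid within five minutes, and disrupting actin can inhibit both directions. I don't know this amoeba's timing, so I will measure it. I will compare entry using a pulse of about one minute, raising the dextran concentration if it is faint. Separately, I will load untreated amoebae, wash them, and track early loss with and without compound. Until then, the twenty-minute result tells me only how much they accumulate.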